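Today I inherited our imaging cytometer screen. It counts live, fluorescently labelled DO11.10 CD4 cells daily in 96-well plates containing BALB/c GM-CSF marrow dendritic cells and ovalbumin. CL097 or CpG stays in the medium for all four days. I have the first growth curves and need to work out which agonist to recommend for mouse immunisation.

First I must rerun this with solvent, 40 μM L-NMMA, 10 μM indomethacin and both drugs from plating. These agonists suppress T cells through prostaglandin E2 as well as nitric oxide, so my curves probably understate stimulation, and L-NMMA alone would recover little. I will divide counts by each arm's ovalbumin-only count.

I cannot assume the rescued winner is best. Milder suppression, with lower nitrite and prostaglandin E2 in solvent wells, may better predict expansion, so I will measure those too. That evidence is slim, and I will check in mice around day eleven.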